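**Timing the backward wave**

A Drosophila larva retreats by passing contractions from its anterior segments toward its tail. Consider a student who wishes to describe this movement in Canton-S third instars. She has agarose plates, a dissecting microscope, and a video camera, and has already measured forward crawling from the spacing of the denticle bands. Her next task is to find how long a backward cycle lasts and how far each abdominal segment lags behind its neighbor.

The essential step comes before filming. Separate one filament from dental floss, tie it around the thorax, and leave it in position. Persistent constriction elicits backward waves in series of 3–10. Waiting seldom yields more than two together, a poke is soon over, and objects glued to moist cuticle may fall off.

Tension must be learned by trial, as no standard exists. Aim for a visible indentation with the cuticle intact. If peristalsis ceases, tie a fresh animal more loosely.

Film the ventral surface on 0.8% agarose and select straight sequences of at least three waves. With f as the dominant frequency of A7 length, the period is 1/f, typically near two seconds. Where coherence with A7 is significant, convert unwrapped phase to time using delay = degrees/(360f). Delay should change almost linearly along the abdomen, by about a tenth of a cycle per segment.

These phase lags are not detectably different from those of the isolated nervous system, although the evidence is limited. Call the behavior constriction-induced, and draw no conclusions about thoracic movement, spontaneous speed, or natural reversal frequency.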